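A hidden Markov model is meant to divide an animal's track into sustained behaviours, such as roaming and dwelling. Tell it that movement varies along a bell curve, and it can explain one freak frame only by switching behaviour. Long bouts shatter. Notice that the mistake was in the assumed distribution, but surfaced in the switches, which the model was free to choose.

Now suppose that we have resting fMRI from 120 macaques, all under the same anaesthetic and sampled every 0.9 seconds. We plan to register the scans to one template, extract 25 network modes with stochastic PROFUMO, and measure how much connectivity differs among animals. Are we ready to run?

Again we've dictated a structure and left something else to take up the strain. Our bell curve is the rule that each broad network has one time course. Our false switches would be spurious connections, which we might publish as monkey individuality.

In large human cohorts, moving to 100–150 modes makes connectivity sparser and much more consistent, probably because subcomponents gain their own overlapping modes while the broad networks stay. For a modest sample of macaques, that is only a suspicion.

The tracker needs a different distribution, whereas we may need more components. So fit 25, 100 and 150, and count the usable modes in the group and in each animal. Classic PROFUMO may retain only about 40, and even the stochastic version can disappoint. If the extras survive, see whether agreement between animals rises, and whether that gain persists with time courses estimated without the group prior.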